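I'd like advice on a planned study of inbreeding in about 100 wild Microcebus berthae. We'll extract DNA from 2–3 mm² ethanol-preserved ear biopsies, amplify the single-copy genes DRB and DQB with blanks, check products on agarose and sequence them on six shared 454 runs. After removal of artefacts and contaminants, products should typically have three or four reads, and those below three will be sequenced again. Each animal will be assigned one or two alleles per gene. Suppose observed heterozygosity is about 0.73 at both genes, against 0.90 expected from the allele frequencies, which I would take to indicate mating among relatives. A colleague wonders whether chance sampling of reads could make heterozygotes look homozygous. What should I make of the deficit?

Your colleague's suggestion can be checked with a little arithmetic. Even if both alleles amplify equally, all of a heterozygote's reads come from one allele 25% of the time with three reads, and 12.5% with four. True heterozygosity of 0.90 would therefore appear as 0.68 to 0.79, or about 0.73 with an even mix of depths. That is your entire deficit. Unequal amplification, or discarding alleles seen only once, would worsen it.

Random dropout barely changes allele frequencies, so expected heterozygosity stays near 0.90. Agreement between the genes offers no reassurance, because both have the same shallow coverage. Blanks and gels cannot reveal the loss, and repeating only products below three reads leaves it in place.

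I would read the deficit as a sequencing-depth artefact, and would not report the apparent inbreeding coefficient of about 0.19 as evidence of mating among relatives. Resequence from independent PCRs to at least roughly 20 usable reads per product, preferably 50 to allow for imbalance, or check every apparent homozygote by Sanger sequencing. I expect heterozygosity to rise towards 0.90. Any remaining deficit should be confirmed at unlinked neutral markers before you attribute it to inbreeding.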